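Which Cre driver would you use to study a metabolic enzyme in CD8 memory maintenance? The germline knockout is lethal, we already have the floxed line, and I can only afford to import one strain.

I'd import Rosa26-CreERT2, because studying maintenance means deleting after memory has formed. CD4-Cre, E8I-Cre and granzyme B-Cre all act earlier, confounding maintenance with differentiation.

Since systemic deletion could be harmful, transfer floxed CreERT2 CD8 cells, ideally P14 or OT-I, into congenic hosts, or make mixed marrow chimeras if you lack a TCR transgenic. Infect, wait at least 30 days, then give tamoxifen at about 75 mg/kg daily for five days. Include CreERT2-positive, unfloxed cells to control for Cre toxicity, and check deletion both early and late, as escapees can take over.

If transfers and chimeras are impractical, choose E8I-CreERT2, which allows CD8-restricted deletion in intact mice. Ask neighbouring labs before ordering, since Rosa26-CreERT2 is common enough that you may get it free.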